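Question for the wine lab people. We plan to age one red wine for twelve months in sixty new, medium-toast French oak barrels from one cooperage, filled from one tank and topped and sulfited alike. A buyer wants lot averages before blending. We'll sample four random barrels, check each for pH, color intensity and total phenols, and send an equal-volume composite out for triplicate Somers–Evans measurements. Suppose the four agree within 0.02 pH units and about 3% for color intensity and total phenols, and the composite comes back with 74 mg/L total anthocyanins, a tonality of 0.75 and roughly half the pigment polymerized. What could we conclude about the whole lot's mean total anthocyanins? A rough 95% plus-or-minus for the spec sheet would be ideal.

One tank, one cooperage and uniform cellar treatment remove many sources of variation, and random selection protects against picking convenient barrels. With similar barrel volumes, an equal-volume composite is also appropriate. So 74 mg/L is a reasonable estimate of the lot mean.

The plus-or-minus depends on how much anthocyanins differ between barrels. Triplicates of the composite only describe laboratory repeatability, because pooling has erased those differences. Having sampled four out of just sixty helps very little, narrowing the interval by about three percent.

Could the close agreement in your other measurements stand in for the missing spread? Wine is buffered, so pH says little about pigment history, and total phenols are dominated by other compounds. Color intensity seems more promising, but barrels admit different amounts of oxygen, and converting free anthocyanins into polymeric pigments can preserve color while the free pool falls considerably.

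Your tonality and polymerized fraction suggest that conversion is well advanced. Moreover, Somers–Evans estimates anthocyanins by subtracting a correction for bleaching-resistant pigment from the color in acid. With about half the pigment polymerized, the remainder is sensitive to both terms. At constant total pigment, barrels that are 45 and 55 percent polymerized would differ by about 20 percent in anthocyanins while potentially looking much alike. I would therefore not borrow your 3 percent.

With four barrels, the 95 percent margin is about one and a half times the between-barrel standard deviation. Purely for illustration, a standard deviation of 5 percent gives about 6 mg/L either way, while 20 percent gives about 23. Your results would not distinguish those cases.

I would send the four barrel samples for Somers–Evans separately, then quote their mean plus or minus 1.54 times their standard deviation. Until then, the sheet should say “approximately 74 mg/L, measured on a composite of four randomly selected barrels,” without a confidence interval. I am confident the composite cannot supply that interval, and I expect, with less certainty, that the real margin will be noticeably wider than 3 percent.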